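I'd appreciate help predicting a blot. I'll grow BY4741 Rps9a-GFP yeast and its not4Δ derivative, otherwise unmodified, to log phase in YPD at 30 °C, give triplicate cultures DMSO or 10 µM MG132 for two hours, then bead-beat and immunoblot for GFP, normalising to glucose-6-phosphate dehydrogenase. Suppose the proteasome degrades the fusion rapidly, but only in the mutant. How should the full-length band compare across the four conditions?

Rapid degradation should lower the fusion in not4Δ, assuming similar synthesis. MG132 can restore it only if enough accumulates inside the cells. BY4741 has a poorly permeable envelope and working efflux pumps, including Pdr5, so 10 µM in YPD is unlikely to inhibit its proteasome appreciably. A failed rescue would therefore not exclude proteasomal degradation. To test that, use pdr5Δ derivatives with roughly 50 to 100 µM MG132 and confirm that ubiquitin conjugates accumulate.

As planned, expect two similarly strong wild-type bands and two similarly weak mutant bands, with little or no difference between MG132 and DMSO in either strain.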